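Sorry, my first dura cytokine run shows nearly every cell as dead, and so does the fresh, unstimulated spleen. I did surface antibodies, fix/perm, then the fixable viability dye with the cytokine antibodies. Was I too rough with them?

No, the staining order almost certainly explains it. Fixable viability dye has to go on before fix/perm. It reacts with protein amines, so live cells stain dimly on their surface, while dead cells let it inside and stain brightly. After permeabilization it gets into every cell, which is why even your fresh spleen looks dead.

Next time, wash the cells in plain PBS after stimulation, since serum, BSA and Tris consume the dye. Stain with freshly diluted dye in PBS, starting around 1:1,000, for 20 to 30 minutes at 4°C in the dark. Wash with FACS buffer, block Fc receptors and add your surface antibodies. Then wash, fix, permeabilize and stain for cytokines in perm buffer. Wash twice more in perm buffer and resuspend in FACS buffer.

Before using more dura, confirm this on spare splenocytes by staining one aliquot before fixation and one after permeabilization. The first should be roughly 85% viable or better, and the second should look entirely dead. For a third tube, heat some cells at 65°C for five minutes, cool them and mix them equally with live cells before staining. That gives you two clear peaks for setting the gate. If correctly stained spleen still looks dead, check an unfixed aliquot with trypan blue. Healthy cells there point to excess dye, detector voltage or compensation, while blue cells point to the preparation, such as overlong red cell lysis.

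The viability stain from this run can't be rescued, but you can ignore that channel and gate on scatter, singlets, CD45 and T cell markers to see whether the rest of the panel worked. Treat those cytokine percentages as pilot data, because dead cells bind antibodies nonspecifically. On the repeat, expect stimulated dura to be less viable than fresh spleen even with correct staining. If it is much worse and you are digesting mouse dura before stimulation, try stimulating it whole and digesting afterward, since its immune cells may survive stimulation better in intact tissue.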